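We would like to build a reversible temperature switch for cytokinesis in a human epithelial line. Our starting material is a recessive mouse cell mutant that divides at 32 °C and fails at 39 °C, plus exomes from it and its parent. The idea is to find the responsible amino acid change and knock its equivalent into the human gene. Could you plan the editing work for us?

First establish that there is an amino acid change to transfer. Your mutant could lack a protein entirely. Loss of DIAPH3 makes mouse FM3A cells temperature-sensitive, and if your line is similar, searching only substitutions would have you engineering a bystander.

Return to the exomes and take all new homozygous truncating and missense variants in cell division genes, including genes considered dispensable at 37 °C. Test wild-type cDNAs against empty vector at both temperatures.

If a missense gene rescues, recreate the variant in the mouse parent before designing the human edit. If a truncated gene rescues, probe both mouse lines at 32 °C with an antibody upstream of the lesion to look for a possibly heat-labile fragment. Then knock out the parental gene at 32 °C. Heat sensitivity corrected by cDNA means that absence alone is enough.

A null gives you no switchable protein, and its behavior may not transfer, as DIAPH3 depletion reportedly produces binucleate NIH3T3 cells even at 37 °C. Order knock-in donors only for a confirmed conditional protein. For a null, pilot a human knockout at both temperatures instead.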